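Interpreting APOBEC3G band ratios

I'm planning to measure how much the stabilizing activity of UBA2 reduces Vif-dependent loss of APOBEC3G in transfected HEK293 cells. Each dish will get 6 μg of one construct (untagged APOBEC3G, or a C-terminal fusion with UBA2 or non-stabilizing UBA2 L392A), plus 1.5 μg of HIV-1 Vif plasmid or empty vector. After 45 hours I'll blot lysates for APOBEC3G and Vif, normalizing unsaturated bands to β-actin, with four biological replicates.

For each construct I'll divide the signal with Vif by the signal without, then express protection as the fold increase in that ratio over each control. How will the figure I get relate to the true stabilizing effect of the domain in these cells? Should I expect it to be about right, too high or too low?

Your two controls answer slightly different questions, because UBA2 adds bulk as well as stabilizing activity. If that bulk obstructed Vif, the comparison with untagged APOBEC3G would overstate protection. However, Vif binds the N-terminal domain of APOBEC3G, and your small addition is at the C-terminus. The L392A fusion also carries the same extra length. Obstruction would have to be both substantial and lost with that one substitution to mislead you, which is unlikely. Similar Vif-dependent loss of the two controls would confirm that tagging matters little.

The fusion could also change expression, transfer or antibody recognition, but those factors cancel when you divide each construct by its own no-Vif signal. Empty vector keeps the DNA load equal, and any promoter competition from the Vif plasmid should be similar across constructs.

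That division also removes any stabilization occurring without Vif. It could hide much of the effect if UBA2 slowed basal loss as strongly as Vif-driven loss. But APOBEC3G is fairly long-lived without Vif, and some of its basal loss is dilution by cell growth, so I would expect only a modest influence. Your no-Vif lanes will flag a large difference.

Expect the figure to be about right as a measure of protection from Vif-dependent loss. Report the fold increase over L392A as the effect of the stabilizing activity, and expect the untagged comparison to be similar. Describe it as the increase in the fraction of APOBEC3G remaining at 45 hours at this Vif dose, since it is not a fold change in degradation rate.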